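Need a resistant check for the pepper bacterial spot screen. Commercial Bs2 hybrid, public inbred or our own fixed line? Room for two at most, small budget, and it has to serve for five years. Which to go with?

I'd go with the public inbred, ideally ECW-20R, which carries Bs2 in the Early Calwonder background. It breeds true, costs little to maintain and is widely used, so others can compare their results with yours. It also pairs neatly with Early Calwonder as the susceptible check. Ask a university pepper breeding or pathology group for a starter packet. The University of Florida, where it was developed, is a good first try.

If your two slots must include the susceptible check, give the second to Early Calwonder. Otherwise, use your own fixed line, provided you know which resistance it carries and its progeny react uniformly. It shows what resistance looks like in your material, and could be the main check if ECW-20R proves hard to get. The hybrid is worth a slot only if you need a comparison with what growers plant, or seed immediately. It won't breed true and may be discontinued, so you would need to buy all five years' supply as one lot.

Before committing, confirm that Bs2 works against your screening strain. It covers races 0 to 3, 7 and 8, but not 4 to 6, 9 or 10. Infiltrate a leaf patch with about 100 million cells per mL and look for hypersensitive collapse within 24 to 48 hours, against slower water-soaking in Early Calwonder. If your strain overcomes Bs2, you will want a line carrying bs5, preferably with bs6. Keep the strain in glycerol at minus 80°C and start each screen from that stock, so that it stays the same too.

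In the first season, self six to ten healthy plants under insect mesh, well away from the screen, since peppers outcross and the pathogen is seedborne. That should give a few thousand seeds. Dry them over silica gel and refrigerate them in five sealed annual packets plus a reserve, so every year's check comes from the same lot.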